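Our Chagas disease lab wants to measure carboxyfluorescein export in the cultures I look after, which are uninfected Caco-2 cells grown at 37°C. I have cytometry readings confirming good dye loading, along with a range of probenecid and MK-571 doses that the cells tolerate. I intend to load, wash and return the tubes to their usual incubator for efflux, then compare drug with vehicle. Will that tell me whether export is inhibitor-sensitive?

Yes, use the usual incubator. Growth temperature can mask inhibition in cells cultured cool, such as T. cruzi epimastigotes at 27°C, where export is probably too slow to separate controls from blocked cells. Yours are human cells already at 37°C, so you need no second temperature.

Keep each inhibitor present through loading and efflux, reserve an iced aliquot after loading, and chill the final samples before acquisition. Divide treated median fluorescence by the vehicle median. With comparable loading, a ratio reproducibly above one supports ABCC-like export, although it does not identify the transporter.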